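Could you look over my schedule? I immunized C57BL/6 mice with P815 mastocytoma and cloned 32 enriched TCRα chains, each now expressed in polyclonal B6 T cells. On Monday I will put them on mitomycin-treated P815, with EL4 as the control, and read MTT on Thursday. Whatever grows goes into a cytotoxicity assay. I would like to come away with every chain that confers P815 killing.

Add DBA/2 splenocytes on Monday. T cells can kill a tumor without detectably dividing against it, so your schedule could cost you around half the useful chains. DBA/2 spleen shares P815's H-2d haplotype and supplies professional antigen-presenting cells.

Give DBA/2 and control B6 splenocytes 25 µg/mL mitomycin C for 45 minutes at 37°C, then three washes. Combine 300,000 with 100,000 responders in 200 µL, in round-bottom triplicates, for 72 hours. Keep your tumor plates, since some chains may register only there, and repeat both assays.

Within each assay, require the H-2d response to exceed the chain's own backgrounds and the H-2d responses of untransduced and vector-only cells, using ANOVA with Tukey's correction. One pass in either assay earns a killing test.

For that, use untreated fluorescent P815 at two effectors per target for 24 hours and measure the propidium iodide-positive fraction of targets. Accept chains that significantly outperform control T cells while sparing EL4. My estimate of the loss rests on little evidence, so test several double negatives too.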